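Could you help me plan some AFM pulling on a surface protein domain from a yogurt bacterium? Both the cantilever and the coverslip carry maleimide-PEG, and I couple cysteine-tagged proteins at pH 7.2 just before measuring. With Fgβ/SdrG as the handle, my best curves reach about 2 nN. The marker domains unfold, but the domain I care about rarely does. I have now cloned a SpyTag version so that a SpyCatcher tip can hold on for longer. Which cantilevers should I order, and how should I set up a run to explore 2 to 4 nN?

Hold off on the order, because your new tethers may well break earlier than the old ones.

A fresh maleimide-thiol adduct has a closed succinimide ring and is relatively weak. Tension encourages that ring to hydrolyze into a stronger, open form. Since Fgβ/SdrG lets go and rebinds, anchors can survive to be stretched many times, especially on the tip, and your best curves probably come from those. A SpyCatcher tether is pulled to destruction on its first loading, with little chance to strengthen. This mechanism is inferred, so build a check into your plan.

1. Write down every link from cantilever to glass, marking any maleimide that has been neither hydrolyzed nor stretched. You have one at each end, and either can set the limit.

2. Run a SpyTag pilot with your present cantilevers and deflection range. Expect a ceiling below 2 nN. There is no dependable figure for how far below.

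3. Keep only single tethers with the complete marker unfolding pattern.

4. Compare the handles at matched loading rates, calculated as retraction speed times the slope of force against piezo displacement just before rupture. Use medians and upper percentiles, because the maximum creeps up as you collect curves.

5. If force matters most, stay with Fgβ/SdrG. If you need covalent pickup, try replacing maleimide at both ends, hydrolyzing both sets of adducts in mildly alkaline buffer after coupling, or pre-stretching below the rupture force. Each needs validating, and alkali may destabilize your proteins.

6. Pull the same SpyTag construct on untreated and pre-hydrolyzed anchors. A rise after treatment implicates the closed ring. No rise suggests incomplete hydrolysis or another weak link.

7. If your domain stays folded, claim stability only up to the forces those tethers actually reached.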